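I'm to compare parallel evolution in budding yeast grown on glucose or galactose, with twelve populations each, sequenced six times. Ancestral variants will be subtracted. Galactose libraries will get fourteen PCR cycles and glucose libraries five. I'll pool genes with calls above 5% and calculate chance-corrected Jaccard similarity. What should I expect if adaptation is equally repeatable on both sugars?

Inherited variants could fake sharing, but subtracting the ancestor covers that.

What bothers me is that the groups differ in something else that can enter the score. That can produce a gap by itself. A scanning pipette microscope reads strongly charged surfaces as too low, because charge changes how closely its tip hovers.

My equivalent is one-off calls. Extra amplification may generate more, each adding a private gene to the denominator. So I suspect galactose will look less parallel, though I need counts to know.

Neither the 5% threshold nor the small chance correction deals with this. I'll count dates per mutation, check transient-only genes against library preparation, and compare sugars twice, using all mutations and then only those detected at least twice. I'll shuffle population labels for both tests and report both, trusting the persistent sets for lasting change.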